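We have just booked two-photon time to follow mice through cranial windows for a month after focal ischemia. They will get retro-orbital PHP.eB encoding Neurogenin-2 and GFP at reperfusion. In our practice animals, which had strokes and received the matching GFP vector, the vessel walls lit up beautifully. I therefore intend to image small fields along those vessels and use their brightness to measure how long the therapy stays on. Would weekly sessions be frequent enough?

First find out whether the therapy lights up those vessels at all. Ischemia can make endothelium a major site of reporter expression, while a transcription factor in the same backbone can leave it almost dark within a week. You could record fading vessels and conclude that treatment had stopped while nearby neurons were still expressing it. I would not assume that Neurogenin-2 does this, as the evidence covers very few designs, but you can check.

Put a small ischemic cohort on the exact Neurogenin-2 construct, with your final dose, route and timing. Run ischemic and healthy GFP-only mice beside it. Image broad fields containing both vessels and parenchyma around days 3 and 7 and at one month, since weekly visits could miss an early wave.

At each point, stain companion brains for GFP, Neurogenin-2 and endothelial, neuronal and glial markers, counting core, border and opposite cortex separately. Add independent lineage tracing, because this cargo may change cell identity. Test dark endothelium for cargo RNA and vector genomes too. Then choose your fields and schedule from that map.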